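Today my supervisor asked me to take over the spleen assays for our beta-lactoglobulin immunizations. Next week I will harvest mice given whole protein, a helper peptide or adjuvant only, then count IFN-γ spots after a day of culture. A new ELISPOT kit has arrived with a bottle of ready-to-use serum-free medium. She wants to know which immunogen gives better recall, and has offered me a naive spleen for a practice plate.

A naive spleen will test my pipetting, but it cannot qualify that bottle. Such media may contain proteins that stimulate cells only after a particular immunization. I could get a spotless practice plate, then mistake one group's reaction to the medium for ongoing activation. Subtracting those spots might also shortchange its recall.

So my reference will be RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids and routine pyruvate and penicillin-streptomycin. I won't add serum, albumin or any substitute, and I'll stop by 24 hours.

On harvest day I'll suspend part of every spleen in each medium, make matching peptide dilutions, and freeze the rest. At 400,000 cells per well, each portion needs blanks plus irrelevant and matching peptide at 20 µg/mL. I'll include a positive control to distinguish quiet cells from failing ones.

Then I'll tabulate blanks and matching-minus-blank counts by mouse and medium. Should any group's blanks rise only in kit medium, with recall intact in RPMI, all groups get analyzed in RPMI. Little is known about which immunogens do this, so the bottle may prove fine.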